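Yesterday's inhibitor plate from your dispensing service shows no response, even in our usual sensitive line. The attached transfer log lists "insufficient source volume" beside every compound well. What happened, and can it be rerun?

The inhibitor almost certainly never reached the cells. "Insufficient source volume" normally means the dispenser detected too little liquid and skipped the transfer, so the plate says nothing about sensitivity. It can be rerun with fresh cells and a refilled source plate.

With every compound well flagged, the likeliest cause is a fill that didn't allow for dead volume, the liquid the instrument can't reach. If the source wells are low, refill them to the plate's minimum working volume plus all transfers and about 20% spare. If they are empty but the compound is elsewhere on the plate, correct the source map. If they look adequately filled, spin the plate to clear bubbles and check the plate type and liquid settings. Inspecting the source plate should separate these quickly, so ask for it to be kept.

To arrange the rerun, send the service team the log, run ID and plate map. Ask whether they need more stock, and whether the repeat is free, as the log alone doesn't show where the error arose. Request a source volume check and test transfer before you seed, then include your sensitive line and a reference inhibitor, and review the new log before incubating.

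If the next slot is too far off, dose a small plate by hand, matching DMSO across wells.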